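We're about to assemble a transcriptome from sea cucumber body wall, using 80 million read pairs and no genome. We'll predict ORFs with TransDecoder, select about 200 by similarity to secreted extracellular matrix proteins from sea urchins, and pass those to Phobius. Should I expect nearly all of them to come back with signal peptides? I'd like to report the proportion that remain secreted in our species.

That proportion will depend on where each sequence is deemed to begin, and you'll be estimating those points without observing them. A classifier that expects a motif at one end can misname it when extra material sits in front, even though the motif is perfectly intact.

TransDecoder can supply that extra material by translating from upstream of the real start codon. Phobius then meets the signal peptide too far in and may call it a transmembrane helix. So expect the raw proportion to run low, with some apparent membrane proteins among the negatives. It would be easy to conclude that these had gained anchors in sea cucumbers. There is no established rate for the error, so I can't give you a percentage, and transcripts that really lack their 5′ ends will lower the count too.

You can estimate the part due to wrong starts yourself. From the negatives, 5′-partials included, take those whose helix begins in the first 70 or so residues. Trim each to the last methionine before the helix, repeat the Phobius run, and count it as rescued only if it now has a signal peptide. The window hasn't been validated, so extend it if rescues are still frequent at its edge. Rescues divided by the sum of rescues and first-pass positives gives the share that one pass would have missed. Report the proportion after this correction, with the rescued proteins identified.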